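When you screen an arrayed fission yeast deletion library with an ade6+ reporter in the centromeric outer repeats, growth without adenine gives a shortlist richer in known silencing genes than colony colour on low adenine does. The two readouts find strong defects about equally well. The difference lies in the intermediate class, where growth is roughly four times richer in known genes, although that size rests on little evidence. Pink colonies seem the natural place to look for partial defects, but shortlisting by colour gives you nearly twice as many strains to follow up, with no gain in the number of known genes.

Why the readouts differ is unknown. Known genes are only a proxy for true hits, so strains that change colour alone could be false leads or real, weak mutants that are not yet annotated.

Pin four colonies per strain and score both readouts on four classes, from 1 for strong derepression to 4 for wild type. After crossing in the reporter, five days at 32°C on selective PMG agar, then two days at 4°C, is a workable schedule. Include wild type, a strong mutant such as clr4Δ and a mild one such as sir2Δ, and check that the mild control separates from wild type.

Taking every strain in growth classes 1 and 2, whatever its colour, is a workable cut-off, but check it on your own plates. For each readout and class, divide the number of known silencing genes by the number of strains. Extend the list class by class until known genes stop appearing, and confirm that it includes some mild mutants. Make this comparison in any such screen, since growth's advantage isn't established for other insertion sites or automated colour scoring.

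Growth still misses some real factors, including SHREC components, so absence from the list does not rule a gene out. It also gives false leads: expect only about half of unannotated hits to derepress the native repeats. Measure native centromeric transcripts by RT-qPCR, and retest negatives with ura4+ at the same site to identify effects specific to ade6+. A mutant occasionally derepresses both reporters but not the native repeats, so the second reporter alone doesn't confirm a hit. Some library strains still carry the supposedly deleted gene, so verify by PCR both your hits and the known genes you missed. Remake new hits as independent deletions before studying them.

Shortlist by growth and treat colour as supporting information, unless the known genes on your own plates show that colour does better.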